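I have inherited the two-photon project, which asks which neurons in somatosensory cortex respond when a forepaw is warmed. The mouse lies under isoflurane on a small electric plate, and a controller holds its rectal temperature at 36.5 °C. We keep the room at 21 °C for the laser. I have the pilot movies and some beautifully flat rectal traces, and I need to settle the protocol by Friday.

First I must slip a thin, calibrated probe between belly and plate, directly over the element, once core temperature settles. The rectal trace cannot vouch for that patch, which replaces heat lost from the whole body. Floor heating can drive it to a noxious 44–47 °C while the back stays near 35 °C, possibly altering my paw responses. Rigs differ greatly, so I need my own reading. Above about 39 °C, I will enclose the mouse in air near 36 °C, let the plate run cooler, and measure again.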